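A physical chemist who sees liquid swirling away from a source of surfactant naturally blames surface tension. But when opposed acid and base feeds switch that surfactant on and off in a shallow well, vortices arise even if its ingredients are incomplete. The feeds suffice, possibly because they differ in density.

A fly geneticist faces a similar temptation when an overproduced protein in clock cells shifts activity between day and night. Unrelated proteins can do the same, perhaps by burdening the cells. Parental flies, which make no extra protein, conceal this.

The mechanisms differ, but in each case an intervention brings baggage, and only a control carrying the same baggage can isolate the interesting part.

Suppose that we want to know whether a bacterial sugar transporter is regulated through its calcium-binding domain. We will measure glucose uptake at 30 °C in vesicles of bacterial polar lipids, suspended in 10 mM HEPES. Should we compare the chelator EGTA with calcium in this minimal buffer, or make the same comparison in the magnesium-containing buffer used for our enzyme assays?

The minimal buffer seems cleaner, but calcium has baggage too. Just as feeds stir and extra protein burdens, doubly charged ions offset the negative charges on lipids. For the mitochondrial carrier citrin, withdrawing them in low salt can halt transport, apparently by destabilising the vesicles. Restoring calcium then imitates regulation. The bacterial protein may behave likewise, and we could announce a switch that does not exist.

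Choose the second buffer, where magnesium can do the generic job in both samples. Adjust it to about 1.5 mM free magnesium in each, allowing for what EGTA binds, and include magnesium when the vesicles form. Then test a transporter with the calcium-binding domain deleted. If calcium stimulates it just as much, that domain is not responsible. True regulation through the domain should persist with magnesium and vanish with the deletion.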